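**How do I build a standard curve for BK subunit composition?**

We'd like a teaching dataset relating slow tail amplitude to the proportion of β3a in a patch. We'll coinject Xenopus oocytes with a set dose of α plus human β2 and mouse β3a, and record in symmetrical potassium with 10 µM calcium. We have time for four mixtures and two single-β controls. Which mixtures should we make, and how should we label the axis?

**Best answer**

Your standards are made by letting two species fill a restricted number of places. Each then affects the other's uptake, and solo performance can rank them wrongly. Cas12a diagnostics have a comparable problem: the best guide in clean buffer can lag amid unrelated DNA, probably because decoys keep the enzyme busy.

Your places are on α. An axis labelled with injected percentages would exaggerate β3a content, and a series centred on 1:1 would waste points on nearly tailless currents. That direction is an unexplained property of this pair: equimolar cRNAs yield essentially β2 behaviour, although mouse β3a is potent alone and inactivates faster.

Make β2:β3a mixtures of 1:4, 1:8, 1:12 and 1:24, with β2:α near 1:1, from one set of stocks in one oocyte batch. Collect trypsin digestion curves too, since β2 digests about sevenfold more slowly and so reports composition separately from tails. Fit them together using p = sQ2/(sQ2 + Q3), with Q2 and Q3 the injected β2 and β3a amounts and s one shared bias. Check that random mixing describes every ratio, then plot tails against the effective β3a fraction, 1 − p.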